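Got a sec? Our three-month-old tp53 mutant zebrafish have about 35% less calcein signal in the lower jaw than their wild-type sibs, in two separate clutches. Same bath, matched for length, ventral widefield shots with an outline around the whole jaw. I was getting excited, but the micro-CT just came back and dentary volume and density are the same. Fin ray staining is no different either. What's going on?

My best bet is that you're measuring breeding tubercles. These keratinized skin spikes form a disc and a row on each side of the lower jaw in both sexes. Their dead cap cells take up calcein and would fall inside your outline. Loss of p53 reduces tubercles, so it could lower the signal with identical bone, though whether that explains the whole 35% needs checking.

Check your images for bright patches beside the dentary, count tubercles in reflected light, and compare genotypes within each sex. Check spawning records too, since shed caps leave a patch unstainable for one to two weeks. Then take confocal stacks of a few per group to see whether the missing signal is in skin or bone, and remeasure bone alone.

If the fish differ only in the skin, you probably have a tubercle phenotype. If the difference is in bone, try calcein followed by alizarin red two weeks later, since deposition rate can change before micro-CT does.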